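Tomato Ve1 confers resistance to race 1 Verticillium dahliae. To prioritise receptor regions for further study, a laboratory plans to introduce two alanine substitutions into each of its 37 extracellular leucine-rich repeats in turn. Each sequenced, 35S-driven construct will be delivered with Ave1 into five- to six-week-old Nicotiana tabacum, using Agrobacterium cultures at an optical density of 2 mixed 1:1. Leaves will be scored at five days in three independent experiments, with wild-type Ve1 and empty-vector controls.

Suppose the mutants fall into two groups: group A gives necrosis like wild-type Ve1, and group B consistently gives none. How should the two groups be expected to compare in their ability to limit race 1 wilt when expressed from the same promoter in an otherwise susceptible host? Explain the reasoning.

Ve1 is a cell-surface receptor-like protein with no kinase domain of its own. To respond to Ave1, it must fold, reach the plasma membrane, perceive the effector and signal through partner kinases such as SOBIR1 and BAK1. Necrosis in tobacco reports that this whole sequence works. Resistance to race 1 begins with the same steps, triggered by Ave1 secreted by the fungus.

Could cell death in a leaf overexpressing both proteins misrepresent protection against a vascular pathogen? Necrosis need not itself be what stops the fungus, but to reverse the comparison, many substitutions would have to affect cell death and resistance differently. These changes lie in the extracellular domain, where they should mainly affect folding, recognition or receptor complex assembly, all upstream of both outcomes. Abundant receptor and effector also make this a permissive test, so a mutant that fails in all three experiments while wild-type Ve1 responds is unlikely to work during infection. Strong expression could conceal a mild defect in an occasional group A mutant, but the resistance test uses the same strong promoter, and the groups differ by a full response versus none.

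**Group A should therefore generally limit race 1 wilt about as well as wild-type Ve1, whereas group B should give little or no protection.** In a host that supports Ve1 signalling, group A plants should show less wilting, stunting and fungal biomass. Group B plants should resemble empty-vector controls. This holds whether a group B substitution disrupts recognition directly or destabilises the protein, because either leaves the plant without a working receptor.

The repeats altered in group B are the ones to prioritise, while those in group A tolerate changes at the two positions tested.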